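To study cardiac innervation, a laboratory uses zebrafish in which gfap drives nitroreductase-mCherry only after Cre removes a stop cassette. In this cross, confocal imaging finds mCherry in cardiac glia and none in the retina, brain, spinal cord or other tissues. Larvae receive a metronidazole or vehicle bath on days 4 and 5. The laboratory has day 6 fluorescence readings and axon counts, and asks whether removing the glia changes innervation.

Question 1. When would a bath make this kind of experiment hard to interpret?

Answer. Trouble arises when nitroreductase is also expressed in the central nervous system, as with an ordinary gfap driver. Both populations are exposed, and losing either might alter the heart. Injecting the drug into the caudal vein can then favor cardiac ablation.

Question 2. Does this laboratory need that change of route?

Answer. It does not. The Cre requirement has already confined the enzyme to cardiac glia, as the imaging shows. Drug still reaches the brain, but there is no transgenic enzyme there to activate it. Injection would add handling and injury without improving selectivity.

Question 3. How should the existing data be analyzed?

Answer. Subtract background and estimate depletion as 1 − treated mean / vehicle mean. Then compare axon counts between groups, using each larva as one observation and reporting a confidence interval. As in any bath ablation, check drug-treated siblings lacking nitroreductase for effects of metronidazole itself before attributing a difference to glial loss.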